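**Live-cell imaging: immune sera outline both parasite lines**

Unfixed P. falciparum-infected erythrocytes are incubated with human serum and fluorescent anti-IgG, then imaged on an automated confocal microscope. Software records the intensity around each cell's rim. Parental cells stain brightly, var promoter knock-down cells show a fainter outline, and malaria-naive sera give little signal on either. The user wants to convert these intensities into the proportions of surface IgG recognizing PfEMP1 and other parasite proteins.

**Usual first attempt.** Most users divide knock-down intensity by parental intensity and call the result the non-PfEMP1 proportion. Expect that figure to be roughly twice what it should be, because part of the faint outline probably comes from PfEMP1 that the knock-down still displays. This is a property of the cells, so it affects microscopy just as it does cytometry.

**Remedy.** Shave off the remaining PfEMP1 with a gentle trypsin treatment, or image an untreated, matched SBP1 knockout as the reference. Concentration is critical. PfEMP1 is usually cut at 10 µg/mL, which RIFINs are reported to withstand, but 1 mg/mL removes RIFINs too.

1. Prepare two tubes of intact pigmented trophozoite-infected cells per line, matched for stage.
2. Add 10 µg/mL TPCK-treated trypsin in PBS to one and plain PBS to the other. After 15 minutes at 37 °C, stop with inhibitor and wash.
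3. Label all four with each serum at 1:10, including naive sera. Acquire images at identical, unsaturated settings, choosing infected cells by DNA stain so that dim rims are counted.
4. Subtract the geometric mean rim intensity of uninfected cells from that of infected cells.
5. Accept sera more than three standard deviations above the naive mean on undigested parental cells. Then deduct the naive mean for each preparation.
6. Divide the digested knock-down value (T) by the undigested parental value (P). **T/P is the other-antigen proportion, and 1 − T/P is the PfEMP1 proportion.** The undigested knock-down (K) gives a cautious PfEMP1 figure, 1 − K/P.

**Verification.** The supporting evidence is sparse and comes from cytometry, so compare 0, 5 and 10 µg/mL on your microscope. Both lines should settle at a similar intensity. Brighter parental cells suggest incomplete digestion, resistant PfEMP1 or differences in other antigens. If K equals T, no correction is needed. Confirm by immunoblot that RIFIN and STEVOR persist, including a high-dose digest and an intracellular integrity marker.

**Limits.** Digestion is unsuitable for resistant variants, including some VAR2CSA types. Loss of other sensitive antigens would inflate the PfEMP1 proportion.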